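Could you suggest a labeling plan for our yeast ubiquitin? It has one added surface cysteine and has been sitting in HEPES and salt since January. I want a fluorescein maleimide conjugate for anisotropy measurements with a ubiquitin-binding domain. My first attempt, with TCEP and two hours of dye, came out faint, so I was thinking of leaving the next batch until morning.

Faint labeling often arises when stored cysteines pair into disulfide dimers, which TCEP sometimes fails to open. Waiting until morning can label lysines instead, giving a probe that still binds convincingly. Try 10 mM DTT for 30 minutes at room temperature, and confirm monomer on a nonreducing gel beside untreated protein before adding any dye. Desalt thoroughly, then immediately label with fivefold dye for two hours at room temperature near pH 7.4. Remove free dye and verify by tryptic mapping with tandem mass spectrometry that only the cysteine is modified.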